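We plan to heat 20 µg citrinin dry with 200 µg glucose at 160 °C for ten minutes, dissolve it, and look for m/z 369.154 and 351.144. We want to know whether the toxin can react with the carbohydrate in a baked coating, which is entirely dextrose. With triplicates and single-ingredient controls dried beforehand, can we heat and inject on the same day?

A simple sugar in a food model makes me ask whether it is replacing something that reacts differently. When methyl glucoside replaces starch, citrinin disappears with scarcely any conjugate, for no known reason, and one must heat real starch and allow time for α-amylase digestion.

Such a mismatch needs a substitution, though, and you have made none. Dextrose is glucose, and there is no polymer to digest.

So yes, heat in the morning and inject that afternoon, controls first. Your masses already allow for the loss of water and CO₂, which is right because the intact ester is so faint. Expect several isomers, with the further dehydrated 351 stronger than 369.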